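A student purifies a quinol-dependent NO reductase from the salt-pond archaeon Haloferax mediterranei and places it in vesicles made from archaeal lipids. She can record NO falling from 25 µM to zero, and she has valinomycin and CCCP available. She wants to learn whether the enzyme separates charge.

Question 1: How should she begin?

She should test both ionophores, singly and together, against solvent on enzyme in detergent. No gradient exists there, so slower turnover reveals direct inhibition.

Question 2: What should she add to the vesicles?

She should add a non-inhibitory protonophore alone. Including valinomycin could suppress the enzyme enough to offset the gain from uncoupling, falsely suggesting electroneutrality.

Question 3: Which rates should she compare?

She should divide uncoupled by coupled rates from separate traces at an identical NO concentration, around 5–10 µM. Earlier slopes can mislead because high NO may preferentially inhibit uncoupled turnover.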